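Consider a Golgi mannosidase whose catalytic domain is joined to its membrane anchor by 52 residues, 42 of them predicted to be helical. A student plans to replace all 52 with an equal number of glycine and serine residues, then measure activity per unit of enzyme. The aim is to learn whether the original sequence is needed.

Blaming any loss on sequence would ignore that measured activity also depends on tether geometry. The native reach is about 42 × 1.5 Å + 10 × 3.5 Å = 98 Å, whereas the linker's is 52 × 3.5 Å = 182 Å. Equal reach therefore takes 98 ÷ 3.5 = 28 flexible residues. Since chains coil, that is only an unvalidated guide, so bracket it by testing 4, 28 and 52. Either excess or insufficient length can lower activity, but full rescue is possible only if the sequence is dispensable under those conditions. Hence the best replacement decides the question.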